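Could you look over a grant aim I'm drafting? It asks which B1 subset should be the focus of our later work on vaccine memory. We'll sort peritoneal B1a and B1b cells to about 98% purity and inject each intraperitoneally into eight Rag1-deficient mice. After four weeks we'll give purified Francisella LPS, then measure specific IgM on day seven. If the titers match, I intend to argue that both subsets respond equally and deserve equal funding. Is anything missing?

A serum titer reflects the cells a mouse carries during its response, which may differ from those you injected. In this design, B1a recipients can acquire a B1b population despite a clean sort, while making about as much specific IgM as B1b recipients. Matching titers therefore won't establish equal responses. Not every lab sees this, so write a check into the aim.

Add unimmunized recipients to both arms. On day seven, wash every peritoneum twice with 2 ml PBS and count live cells. Gate CD19-positive, IgM-high, IgD-low or negative, CD43-positive, CD23-negative cells, and divide them by CD5 against an isotype control. Multiply each subset's fraction of live cells by the live count, then compare the composition with your sorted input.

If the phenotypes hold, compare the arms as planned. If they mix, credit neither subset from titers or their correlation with counts, since CD5 staining doesn't reveal ancestry. For that outcome, propose first trying a few congenically marked B1b cells in the B1a input to test for outgrowth, and make the funding split conditional on that follow-up.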